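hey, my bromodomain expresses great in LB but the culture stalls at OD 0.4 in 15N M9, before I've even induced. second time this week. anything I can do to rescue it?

My best bet is that the medium is short of something, usually trace metals or thiamine, which LB supplies for free. If the culture stalled only a few hours ago, it's worth trying a rescue.

Check the pH of a small sample, then add trace metals including about 10 to 50 µM iron, 10 mg/L thiamine and another 1 mM MgSO4. Shake hard at 37 °C. If the OD climbs within two hours, induce at 0.6 to 0.8 as usual. If it stays flat, I'd restart, since stalled cells rarely give much protein.

These are the causes I'd consider, in order:

- Something is missing or was mismeasured. Check for 1 g/L 15NH4Cl, 4 g/L glucose, 2 mM MgSO4 and 0.1 mM CaCl2, plus metals and vitamins. Check your strain too, since an auxotroph can grow on carried-over LB and then stop.
- The cells aren't adapting from LB. Grow a fresh colony in LB for the day, dilute 1:100 into M9 overnight, and use that to start warm M9 at OD 0.05 to 0.1.
- The pH or aeration is poor. The medium should start around pH 7.2 to 7.4, so remake the salts if it doesn't, and fill baffled flasks to only a fifth of their volume.
- Leaky expression is a bigger burden in minimal medium. Look for a band in uninduced cells, and try pLysS if you're using a T7 system.

To tell these apart quickly, split off a few 5 mL portions before supplementing and give each one addition: metals, thiamine, magnesium, glucose, ammonium chloride or nothing. Whichever takes off identifies the shortage. Then confirm the fix in 50 mL with ordinary NH4Cl before spending more label.

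If it still stalls, grow the cells in LB to OD 0.7, spin gently, wash in M9 salts and resuspend in a quarter of the volume of 15N M9. Give them an hour to recover, then induce. That largely avoids needing growth in M9, at the cost of slightly lower incorporation.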